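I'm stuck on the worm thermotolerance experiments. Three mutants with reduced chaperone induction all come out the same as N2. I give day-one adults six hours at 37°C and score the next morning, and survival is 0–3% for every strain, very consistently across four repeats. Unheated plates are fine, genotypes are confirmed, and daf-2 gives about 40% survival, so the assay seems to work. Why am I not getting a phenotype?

Your heat shock is almost certainly too severe. With N2 at 0–3% survival, there is no room for a sensitive mutant to do worse. The daf-2 result shows that you can detect increased resistance, but says nothing about detecting a decrease, so your mutants haven't really been tested yet.

Run a time course at 37°C, removing separate plates at 1, 1.5, 2, 3 and 4 hours and scoring after a fixed 24 hours at 20°C. Look for an exposure that leaves 60–80% of N2 alive. If survival falls too steeply to hit that reliably, use 35°C for roughly 4 to 10 hours. Then compare all strains at two or three exposures around that point, with three plates of about 30 worms each, on three separate days.

If they still match N2, the next likeliest explanation is that you are measuring basal thermotolerance, while their defect is in induction. An abrupt, severe shock gives newly made chaperones little chance to help, and even hsf-1 mutants can look normal in such assays. Give 30 to 60 minutes at 33–35°C, allow about six hours at 20°C, then challenge alongside worms that had no pretreatment. Choose a challenge that kills most naive N2, and look for the mutants gaining less protection. I'd include this arm in the first time course, with hsf-1(sy441) as an induction-defective control if you have it.

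Shorter exposures make warm-up time matter much more. Use plates with equal agar volumes, sealed and submerged in a water bath, or in a single layer in the incubator with positions randomized. Score blind by response to touch.

If neither assay separates the strains, check hsp-16.2 and hsp-70 induction by qPCR under your pretreatment conditions. The remaining response may be enough to keep them alive, in which case recovery of normal movement or fertility after a sublethal shock is often a more sensitive readout.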